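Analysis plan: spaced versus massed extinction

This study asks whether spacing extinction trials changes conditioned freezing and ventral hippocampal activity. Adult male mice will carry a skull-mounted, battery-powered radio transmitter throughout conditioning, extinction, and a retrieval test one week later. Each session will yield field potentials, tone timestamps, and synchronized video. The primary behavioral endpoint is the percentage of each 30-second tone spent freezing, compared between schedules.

Freezing scores are generated whenever video motion falls below a threshold, whatever the reason for the stillness. A mouse supporting its transmitter on the floor or wall produces such frames whether afraid or resting. Manual annotation shares this limitation, so the endpoint is conditional on a hardware pilot. Evidence for the problem is only qualitative, and the following rules are precautions.

Before enrollment, habituated, unconditioned mice will be filmed from above and from the side for complete sessions, with and without transmitters. Locomotion, immobility, and propping will be compared. Device-related propping, or immobility exceeding between-day variation, will require a lighter or supported assembly and a new pilot.

Once posture is normal, we will calibrate the threshold and verify that conditioned mice show low baseline immobility that increases with the tone. Ambiguous time will be reported separately, and schedules will be compared with it counted first as freezing and then as nonfreezing.

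If ambiguity remains common, no freezing will be reported for recorded mice. A parallel cohort without devices will provide the endpoint under identical procedures, and neural analyses will contrast tones with baseline.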